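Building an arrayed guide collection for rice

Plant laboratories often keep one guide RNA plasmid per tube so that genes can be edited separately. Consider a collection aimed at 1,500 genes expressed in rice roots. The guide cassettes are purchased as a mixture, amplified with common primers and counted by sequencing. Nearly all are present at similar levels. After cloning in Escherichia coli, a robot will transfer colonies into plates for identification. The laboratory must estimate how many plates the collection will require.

The robot samples colonies, so the estimate must rest on guide frequencies among colonies. Cloning can leave some cassettes abundant and others almost absent, despite their matching lengths and ends. Counts taken beforehand give an optimistic limit. Until colony data exist, allow for obtaining only half the guides. This is a precaution based on limited evidence, and some libraries fare much better.

1. Produce far more independent transformants than the robot will pick, and plate after a brief recovery.
2. Wash the colonies off representative plates, collecting many more than the intended pick. Keep the other plates for the robot.
3. Sequence the harvested plasmids with little amplification to obtain each guide's frequency, p, entering zero for absent guides.
4. Sequence pilot clones to find u, the share that are pure and readable, and q, the share of those that are correct.
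5. Average 1 − (1 − u·p·q)^N over all guides, and read the required number of picks, N, from the curve.

When the curve flattens below the goal, additional plates mainly hold duplicates. Order the missing guides as a small separate pool.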